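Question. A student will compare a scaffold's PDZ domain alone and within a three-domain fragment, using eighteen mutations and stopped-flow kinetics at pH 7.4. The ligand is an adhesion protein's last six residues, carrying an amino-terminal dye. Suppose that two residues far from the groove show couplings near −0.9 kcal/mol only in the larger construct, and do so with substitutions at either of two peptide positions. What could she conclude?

Model answer. All the observations share one shortened, labeled version of the binding partner. A coupling measures how two mutations interact within a given complex, and the ligand's length and label are part of that complex. Results that share those features can agree with each other while all depending on them.

Here, both substitutions sit in the same dye-bearing hexamer. Their agreement makes chance less likely, but says nothing about other forms of the ligand. Announcing that the extra domains wire these two residues to the groove could therefore overstate what those domains do.

Strong distal couplings can recur at two ligand positions and nevertheless vanish with a longer peptide that binds about as tightly, while the isolated and multidomain maps draw closer. The cause is unknown, and the evidence is too limited to say whether this scaffold will follow suit.

She could conclude only that the constructs differ when bound to this end-labeled hexapeptide. To go further, she should extend it with native sequence to about fifteen residues and repeat the cycles for both residues, with some near-zero controls, in both constructs. For each peptide she should subtract isolated from multidomain coupling and propagate the errors, treating less than roughly 0.2–0.3 kcal/mol as unconvincing. A difference that remains supports an effect of the neighbors across both ligands. One that disappears should be reported as belonging to the hexapeptide complex, without being declared an artifact.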